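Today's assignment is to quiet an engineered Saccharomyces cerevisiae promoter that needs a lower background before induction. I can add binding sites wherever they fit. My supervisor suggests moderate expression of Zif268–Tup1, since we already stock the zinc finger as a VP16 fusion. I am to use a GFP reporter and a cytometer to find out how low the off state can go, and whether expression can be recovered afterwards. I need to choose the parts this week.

Having the zinc finger in stock won't save time if the transformants hardly grow. Zif268 can be fine with VP16 yet crippling with Tup1, even at the moderate level suggested. I think it most likely drags Tup1 to other sites and represses genes required for growth. If a binding-dead version, accumulating to the same level, made cells equally sick, I would drop that explanation.

TetR–Tup1 gives normal colonies, and my promoter can take its operators. I'll insert four and start with the repressor under the HAC1 promoter on a centromeric plasmid. Then I'll compare GFP against the same edited promoter with empty vector, and check that 50 µM tetracycline releases repression in the whole population.

I'll read the histograms, expecting a bright minority just short of a tenth. Plasmid loss is one candidate for those cells. If they turned out to retain the plasmid, I'd lean towards uneven repressor expression.

I'm telling my supervisor that I will build TetR–Tup1 this week.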